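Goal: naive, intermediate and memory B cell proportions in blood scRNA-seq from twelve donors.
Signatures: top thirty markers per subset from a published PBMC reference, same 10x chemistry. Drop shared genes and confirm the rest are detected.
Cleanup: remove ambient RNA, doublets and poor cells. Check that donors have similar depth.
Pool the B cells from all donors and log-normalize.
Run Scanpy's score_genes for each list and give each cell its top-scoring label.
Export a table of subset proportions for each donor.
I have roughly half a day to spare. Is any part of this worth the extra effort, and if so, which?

The score_genes function subtracts the mean expression of control genes, matched by expression bin, from the mean of a gene list. This suits comparisons of one programme across cells, where the list's offset and scale stay constant. Choosing the highest of several scores additionally requires that different lists be comparable. For distinct lineages, large on/off differences usually overwhelm any mismatch.

Naive, intermediate and memory B cells offer no such margin. They differ largely by degree, and intermediate cells share features with both neighbours. A naive list containing strongly expressed genes such as TCL1A and IGHD can span a wider range than a memory list relying on sparsely detected genes such as CD27. Dropping shared genes may also leave the intermediate list with little distinctive signal. Labels near the boundaries could then follow the scale of each list, and the exported proportions would still look plausible.

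The existing safeguards address other problems. Matching chemistry and confirming detection make missing markers unlikely, cleanup limits artificial mixed profiles, and similar depth reduces technical differences among donors. Pooling gives every donor the same scoring baseline, but it does not calibrate the three scores against one another. Standardising each score would not solve this, because the resulting means and variances depend on the very subset proportions being estimated.

A classifier trained on labelled cells learns where the boundaries lie, which is the information lost when a reference is reduced to three lists. Training it on B cells alone also concentrates it on differences among subsets, whereas markers chosen against all PBMCs may partly describe general B cell identity.

The half day should go to replacing the top-score labelling step with label transfer from the reference's annotated B cells, for example by logistic regression on identically normalised data. Test it on held-out reference donors. If all three subsets are recovered well, export three proportions; if intermediate and memory cells are substantially confused, merge them and report naive versus non-naive.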